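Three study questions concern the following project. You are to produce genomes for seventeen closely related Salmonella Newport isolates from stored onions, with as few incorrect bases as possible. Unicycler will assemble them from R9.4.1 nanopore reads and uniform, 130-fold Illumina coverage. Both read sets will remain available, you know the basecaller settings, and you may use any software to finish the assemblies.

**1. What would most people try first, and what does it cost?**

They would go straight to NextPolish, which corrects assemblies with the accurate Illumina reads. In Salmonella Newport assemblies of this kind, that leaves a few dozen errors per genome where a handful is attainable. Neither figure covers regions, chiefly repeats, whose accuracy cannot be reliably assessed.

**2. Medaka corrects assemblies with nanopore reads. Should you reject it if your error count climbs after running it?**

No. On these genomes it pushes the count from tens to a couple of thousand, but NextPolish then undoes the damage and finishes with several times fewer errors than it achieves alone. Judge a pipeline by its last output.

**3. What should you run on the onion isolates?**

Medaka would be the wrong choice if no Illumina correction followed, or if you had to finish with the short-read tools Pilon or ntEdit. You have a free choice, so run medaka once with the model matching your basecaller, then four rounds of NextPolish or the comparably effective POLCA.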